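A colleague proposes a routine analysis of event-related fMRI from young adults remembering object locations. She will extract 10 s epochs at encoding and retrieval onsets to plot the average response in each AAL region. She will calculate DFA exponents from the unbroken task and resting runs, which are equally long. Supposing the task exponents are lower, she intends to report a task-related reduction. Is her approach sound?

Her approach is sound. In visual working-memory fMRI, the exponent generally rises when short, phase-locked epochs are joined and the joined series is used for DFA, which spoils comparisons with intact runs. Her epochs serve only to draw the average responses. Both sets of exponents come from unbroken recordings, so that problem does not arise. She should fit task and rest over the same scales in the usual way and, if the task values are lower, report the reduction as planned.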